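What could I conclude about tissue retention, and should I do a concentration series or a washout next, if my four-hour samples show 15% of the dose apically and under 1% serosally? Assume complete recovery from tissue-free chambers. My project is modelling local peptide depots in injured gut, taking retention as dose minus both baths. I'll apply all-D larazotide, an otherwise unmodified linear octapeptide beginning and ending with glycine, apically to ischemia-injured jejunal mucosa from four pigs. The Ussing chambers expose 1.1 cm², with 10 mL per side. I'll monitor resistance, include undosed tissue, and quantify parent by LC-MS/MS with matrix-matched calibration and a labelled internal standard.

The LC-MS/MS assay registers intact peptide dissolved in each bath, so the subtraction shows that about 84% of the dose is no longer dissolved parent. Calling that retention requires that the peptide was measured accurately, was not lost to the apparatus, and survived chemically. Matrix-matched calibration and the labelled standard address ion suppression, while complete tissue-free recovery excludes appreciable wall adsorption and instability in clean buffer. Neither establishes survival beside injured jejunum, which carries brush-border peptidases and sheds enzymes into the bath.

Survival rests on the all-D design. Glycine, however, is achiral. Larazotide is Gly-Gly-Val-Leu-Val-Gln-Pro-Gly, so inversion leaves the free amino terminus and first peptide bond unchanged, along with the carboxy-terminal residue. Nearby D-residues may slow exopeptidases, but protection is not assured. Findings on glycine trimming in all-D peptides differ between laboratories. Removing a single glycine lowers the mass by 57 Da, making the molecule invisible to the parent assay and counting it as retained.

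The size of the loss strengthens this concern. Mucosa of 1.1 cm² and roughly 1 mm thickness occupies about 0.1 mL. Holding 84% of the dose there, against 15% in 10 mL, would require a concentration over 500 times that of the apical bath. Such binding is conceivable, but surprising for a small peptide with no net charge. Cleavage requires no accumulation and is the more plausible explanation. Resistance and undosed tissue cannot distinguish the two.

A concentration series would also be ambiguous, since both binding and enzymes saturate. An empty washout could mean either tight binding or destruction.

These numbers would therefore support extensive apical loss and little intact serosal delivery, leaving retention undetermined. The next experiment should be direct extraction of the rinsed four-hour mucosa, with peptidases quenched and recovery established in spiked undosed tissue, assaying parent and glycine-trimmed products in the extract, rinses and baths. If substantial intact peptide is recovered from tissue, that measured amount becomes the retention value and a washout follows. If little is recovered and fragments appear, the subtraction should be abandoned and the termini protected before further depot modelling.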